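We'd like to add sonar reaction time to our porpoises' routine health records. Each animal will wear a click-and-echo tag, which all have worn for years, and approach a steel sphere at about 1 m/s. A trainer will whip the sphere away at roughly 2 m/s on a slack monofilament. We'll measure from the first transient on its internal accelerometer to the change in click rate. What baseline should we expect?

The usual concern would be that tagging disturbs the animals, but years of familiarity make that unlikely. I am more interested in the fact that your starting signal comes from inside the equipment, while the animal has to judge events from outside. Equipment can stir well before it presents anything to respond to, and a reaction time measured across that gap is partly a property of the equipment.

Your trainer's pull will first draw the line taut and swing the sphere's tie point round. Both shake the sensor while leaving the echo nearly unchanged, and the porpoise is probably unaware of either. This can take about 100 ms, as long as the response itself. You might therefore log 150–250 ms for healthy animals, and a trainer who left more slack could make one seem to be declining.

Expect something nearer 50–150 ms for brisk pulls if you time them from the echoes. Make an echogram from each tag recording and find the V in the sphere's range. Its apex, where the gap stops closing and begins to open, is your zero, and you can pick it by hand to about 10 ms. Discard rounded or obscured turns. Since harder pulls tend to bring large responses sooner, enter pull strength beside each result, using the accelerometer's root-mean-square value, with gravity removed, over the 500 ms after its first transient.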